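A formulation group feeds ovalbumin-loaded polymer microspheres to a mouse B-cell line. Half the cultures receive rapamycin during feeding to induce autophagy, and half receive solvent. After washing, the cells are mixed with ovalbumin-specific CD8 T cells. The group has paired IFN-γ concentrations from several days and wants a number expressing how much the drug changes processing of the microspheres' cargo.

The usual number is R, treated IFN-γ divided by vehicle IFN-γ, but it includes everything the drug does to the coculture. Washed, rapamycin-treated B cells can stimulate poorly despite apparently normal viability, uptake and MHC-I, so plan for R below one.

Suppose the drug multiplies the response by u through uptake, p through processing and g through general effects. Microspheres depend on all three:

R(particles) = u × p × g.

Minimal peptide binds surface MHC-I directly:

R(peptide) = g.

Taking logarithms and subtracting removes g:

D = ln R(particles) − ln R(peptide) = ln u + ln p.

Thus, if both responses halved, D would be zero, giving no evidence of altered processing. Cancellation assumes that g is equal in both arms. Saturating peptide can hide g, so titrate both antigens to similar, subsaturating responses and run them together at every dose and with vehicle.

Calculate D for each independent experiment and test its mean against zero. Because u remains, measure labelled-microsphere uptake before crediting p, then confirm with another perturbation. Evidence for this suppression is sparse and from human lines. The peptide arm will show whether it occurs in these mouse cells.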